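A channel physiologist would expect a tenth as much reagent to modify a pore ten times more slowly. At high concentrations, though, the reaction may slow only slightly, probably because it mostly waits for the protein to expose the target site. You can remove most of the reagent and scarcely notice.

Now take sea urchin embryos. Stop them making β-catenin shortly after fertilization, and their skeleton-forming genes still switch on. Stop them before fertilization, and those genes stay off. The genes need the protein, but a brief early burst of production is enough.

The mechanisms differ, but in each the supply far exceeds what the outcome requires.

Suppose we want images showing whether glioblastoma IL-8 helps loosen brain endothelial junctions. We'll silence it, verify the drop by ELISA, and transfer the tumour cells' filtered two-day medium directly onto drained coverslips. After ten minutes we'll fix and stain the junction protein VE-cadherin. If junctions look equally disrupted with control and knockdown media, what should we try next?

Notice that we would have tested just one generous dose, and cutting into a surplus changes little. Our remaining IL-8 resembles the remaining reagent, or that early β-catenin, and the junctions may need no more. We might cross off a factor that helps open them.

Undiluted tumour medium can mask a good knockdown, probably because leftover ligand and overlapping factors saturate the cells. Unlike the embryologist, then, we should change the dose. Dilute control medium 1:5, 1:20, 1:50 and 1:100, continuing until disruption lessens. Choose a strength giving clear but slightly submaximal disruption, looking first near 1:20. Then image both media at that same dilution, still at ten minutes.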